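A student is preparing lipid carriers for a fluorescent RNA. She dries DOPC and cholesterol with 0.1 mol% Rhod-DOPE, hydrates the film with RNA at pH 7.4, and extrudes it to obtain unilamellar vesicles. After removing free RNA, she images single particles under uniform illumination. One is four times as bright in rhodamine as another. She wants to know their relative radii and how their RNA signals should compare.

Question 1. When does Rhod-DOPE fail to report area, and does that apply here?

It can report volume when premixed into ionizable-lipid RNA nanoparticles. The probable reason is that the anionic dye is captured in the core by lipid that is cationic during acidic assembly. Her vesicles contain no cationic lipid and consist of one bilayer around water. The dye stays in that bilayer, so the ordinary area interpretation holds.

Question 2. What is the ratio of the two radii?

Membrane area is proportional to r², so she takes the square root of the brightness ratio: r₂/r₁ = √(I₂/I₁) = √4 = 2. The brighter vesicle has twice the radius.

Question 3. What should she expect if both enclose the same RNA concentration?

Dissolved RNA fills the aqueous interior, so the larger vesicle should hold eight times as much on average. With four times the membrane, its RNA/rhodamine ratio should be twice as high. She can compare concentrations as usual by dividing RNA intensity by rhodamine intensity raised to the power 3/2.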